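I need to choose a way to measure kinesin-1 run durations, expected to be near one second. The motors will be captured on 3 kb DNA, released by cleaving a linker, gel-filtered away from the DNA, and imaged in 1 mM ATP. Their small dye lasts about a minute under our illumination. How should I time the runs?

Bleaching is the obvious worry, but the dye outlasts a run sixtyfold.

The DNA interests me more, since bulky attachments can alter a protein's interactions. An enzyme reporter on the wrong end of a bacterial protein can hinder its delivery into host cells, possibly by masking a signal. With kinesin, trailing 3 kb DNA can lengthen runs by roughly 35–50% despite negligible drag, probably because slow diffusion favours unseen rebinding.

But a cargo has to be attached to delay the motor's escape, and mine will be gone before imaging.

I'll record ordinary single-molecule movies at 20 frames per second, time each run from landing to disappearance on kymographs, and fit an exponential above a fixed minimum duration. That gives the bare-motor value, with no cargo correction.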